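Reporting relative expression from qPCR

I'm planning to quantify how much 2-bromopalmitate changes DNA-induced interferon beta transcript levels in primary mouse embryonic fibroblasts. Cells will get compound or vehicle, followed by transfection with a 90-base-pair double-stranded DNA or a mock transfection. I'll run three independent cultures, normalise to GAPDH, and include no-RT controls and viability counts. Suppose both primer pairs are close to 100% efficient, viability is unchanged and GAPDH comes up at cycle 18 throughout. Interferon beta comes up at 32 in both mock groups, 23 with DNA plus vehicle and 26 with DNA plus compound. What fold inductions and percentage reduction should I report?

Report 512-fold induction with vehicle and 64-fold induction with 2-bromopalmitate. That is an eightfold decrease, or an 87.5% reduction, in DNA-stimulated interferon beta transcript.

Subtracting the GAPDH Ct of 18 gives a ΔCt of 14 for both mock groups, 5 for DNA plus vehicle and 8 for DNA plus compound. Relative to the matching mock, ΔΔCt is −9 with vehicle and −6 with compound. With a doubling each cycle, the inductions are 2^9 = 512 and 2^6 = 64, and the reduction is 1 − 64/512 = 87.5%.

You might wonder whether the broad action of 2-bromopalmitate matters, since it affects palmitoylation of many proteins as well as lipid metabolism. To distort these figures, it would have to shift the reference gene or baseline, or kill cells, and your GAPDH, mock values and viability are all unchanged. It could be dampening several signalling pathways, which would matter if you attributed the effect specifically to STING. You are asking how much the compound changes the transcript, however, and that number is the same whichever targets are responsible.

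Calculate ΔΔCt separately for each of the three cultures, do the statistics on that scale, and convert the mean and confidence limits to fold changes. With clean no-RT controls, you can write: "2-Bromopalmitate reduced DNA-induced interferon beta mRNA by 87.5%, from 512-fold to 64-fold over mock, normalised to GAPDH."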